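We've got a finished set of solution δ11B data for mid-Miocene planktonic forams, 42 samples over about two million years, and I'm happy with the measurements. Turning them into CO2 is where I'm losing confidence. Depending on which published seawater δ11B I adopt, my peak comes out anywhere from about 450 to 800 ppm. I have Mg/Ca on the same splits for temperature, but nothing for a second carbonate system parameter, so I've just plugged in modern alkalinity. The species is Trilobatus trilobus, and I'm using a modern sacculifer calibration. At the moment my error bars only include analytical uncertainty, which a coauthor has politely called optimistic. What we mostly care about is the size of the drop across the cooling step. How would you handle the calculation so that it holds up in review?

I'd run a Monte Carlo calculation and make the headline result the ratio of CO2 after the step to before it. That is less sensitive to your assumptions than absolute ppm and converts directly to forcing.

For each of about 10,000 runs, draw seawater δ11B, baseline alkalinity and calibration coefficients once for the whole record, then analytical and temperature noise per sample. Boron's residence time exceeds ten million years, so seawater changes little over your interval. Calculate the drop within each run so that shared errors partly cancel, and report the median and 95% interval.

Treat the published seawater values as separate scenarios. Replace modern alkalinity with a broad range, say 1,800 to 2,800 μmol/kg, and test a 10% change across the step. Using calcite saturation as the second parameter makes a good cross-check. Correct both the thermometer and the equilibrium constants for Miocene seawater Mg and Ca.

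The sacculifer calibration is appropriate for trilobus, provided the size fractions are comparable. Define your before and after windows from benthic δ18O, and show that shifting them doesn't change the conclusion.

Reviewers will appreciate a plot of the drop against assumed seawater δ11B. If the size remains sensitive, lead with the minimum drop supported across scenarios.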